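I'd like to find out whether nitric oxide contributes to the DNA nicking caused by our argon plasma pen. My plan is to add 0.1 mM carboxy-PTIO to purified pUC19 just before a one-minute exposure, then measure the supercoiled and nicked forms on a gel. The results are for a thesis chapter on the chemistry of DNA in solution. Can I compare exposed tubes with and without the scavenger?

Yes, that comparison suits your question. It runs into trouble when applying the scavenger produces damage of its own, as can happen in cells. Embedded human lymphocytes given carboxy-PTIO from a 1 mM stock in distilled water for 30 minutes at 37 °C show about 60% comet damage, with or without plasma. Findings vary among labs, so anyone working with cells should check unexposed cells given only the scavenger.

You are adding it to purified plasmid immediately before exposure, and your chapter concerns naked DNA. In that setting, about 0.1 mM carboxy-PTIO can protect almost completely.

Prepare replicate tubes with the same DNA concentration, buffer and volume. Keep your usual untreated sample to show how much plasmid starts out nicked. Expose the others with and without scavenger at a fixed distance, run them on one gel, and calculate the supercoiled fraction in each lane.

If the scavenger preserves the supercoiled band, report that as protection, consistent with nitric oxide contributing to the damage of DNA in solution.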